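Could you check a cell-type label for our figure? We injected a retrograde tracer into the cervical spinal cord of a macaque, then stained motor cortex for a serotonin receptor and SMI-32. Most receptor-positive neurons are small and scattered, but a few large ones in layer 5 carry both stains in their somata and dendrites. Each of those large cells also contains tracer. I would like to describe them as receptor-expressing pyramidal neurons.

Go ahead and call them pyramidal. A few large cells sharing a receptor with SMI-32 can mislead when that antibody is the only evidence of identity, because it also labels some multipolar neurons that are probably interneurons. You would then withhold the name until shape and a neurogranin stain supported it. Your cells, however, took up tracer from the spinal cord, and corticospinal neurons are pyramidal cells. Local interneurons cannot explain that labeling. Count the cells as planned, and show the tracer channel beside the other two in your figure.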